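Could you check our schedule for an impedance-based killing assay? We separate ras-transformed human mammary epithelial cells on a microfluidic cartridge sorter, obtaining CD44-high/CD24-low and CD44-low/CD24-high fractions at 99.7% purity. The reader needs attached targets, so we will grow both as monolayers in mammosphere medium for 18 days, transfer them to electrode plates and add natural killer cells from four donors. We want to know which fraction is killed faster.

Change the medium for those 18 days. Monolayers of stem-like cells in mammosphere medium can give rise to CD24-high epithelial cells by the second week, and the non-stem targets probably will not survive. Impedance reports on the whole well, so it cannot tell you that your targets have become mixed.

1. Expand both fractions attached in equal parts DMEM and F12, adding 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Your schedule fits within the month or so for which this can preserve both identities.
2. Passage each according to its own growth rate.
3. Run CD44/CD24 cytometry beside parental cells weekly and on the day you add effectors. Watch the stem-like flasks for epithelial patches, and review the medium if any emerge.
4. Normalise each killing trace to the same fraction without effectors.

Experience differs between labs, so before booking donors, rehearse the expansion for two weeks and confirm that survival, shape and markers hold.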